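# When cage-top hang time misses a motor deficit

When you screen mice for weakness or motor impairment, time to fall from an inverted cage top can miss a large deficit. Atp1a3 +/D801Y mice on a C57BL/6NCrl background show no significant difference from wild types in cage-top time. Yet on a thin rod they fall much sooner than wild types, struggle to raise their hindlimbs and seldom last 60 seconds. Cage-top time alone would pass them as unimpaired.

## Why it happens

Wild types usually climb freely around the grid. The mutants move less, and sometimes hook their hind paws and wrap their tails, which probably helps them stay on. One further possibility is that a 60-second cutoff hides a difference in endurance. Alternatively, grip may be near normal while the rod exposes poor coordination, poor trunk control or dystonia, so rod failure alone does not demonstrate weakness.

The rod task as a whole is the likely reason for the different outcomes, though not an established one. Running both tests on the same mice will settle that. The rod differs in support, height and movement demands together, so copy the whole setup before varying its parts.

## What to do

1. Film the cage-top test with paws and tail visible. Score movement, hind paw hooking and tail wrapping alongside time to fall.
2. If mutants hold on differently, or most mice reach the cutoff, add the rod. Test the same animals on both, in balanced order with rest between.
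3. Fix a metal rod, 3 mm in diameter and 36 inches long, between posts 24 inches above padding. Give three trials of up to 60 seconds.
4. Record time to fall, hindlimb lifting and travel. Wild types typically inch upside down toward a post. Count arrival as success, so that an escape is not scored as a short hang.

If mutants fall sooner than wild types from the rod but not from the grid, cage-top time is missing a deficit. Extend the grid test to several minutes to check the cutoff, and use a grip meter to help separate weakness from poor control.

## Where this applies

Don't assume that this pattern carries over to other alleles, other backgrounds, or primary muscle or nerve disease. Cage-top time is enough to show impaired performance when mutants already fall clearly earlier. It is also enough when you only need to know whether they can stay on a grid.

Otherwise, when hang times do not differ, examine how the mice hold on and try the rod before calling them unimpaired.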